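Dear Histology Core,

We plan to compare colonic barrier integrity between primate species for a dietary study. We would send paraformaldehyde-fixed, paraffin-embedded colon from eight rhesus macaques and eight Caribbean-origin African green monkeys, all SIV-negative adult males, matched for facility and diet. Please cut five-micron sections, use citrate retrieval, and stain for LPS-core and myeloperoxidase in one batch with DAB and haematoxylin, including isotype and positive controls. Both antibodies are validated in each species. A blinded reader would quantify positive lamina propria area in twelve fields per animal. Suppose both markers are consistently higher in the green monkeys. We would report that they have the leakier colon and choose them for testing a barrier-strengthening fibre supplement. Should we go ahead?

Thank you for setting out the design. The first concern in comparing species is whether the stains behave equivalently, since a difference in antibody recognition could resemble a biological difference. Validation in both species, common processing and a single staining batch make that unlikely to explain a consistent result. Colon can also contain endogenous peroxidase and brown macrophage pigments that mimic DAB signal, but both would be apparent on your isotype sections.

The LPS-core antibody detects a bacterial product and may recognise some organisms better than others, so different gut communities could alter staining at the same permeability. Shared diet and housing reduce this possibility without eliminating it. Could both markers be higher behind an equally sound epithelium? Tissue LPS reflects uptake and retention as well as leakage, and myeloperoxidase reflects how many cells reside in or are drawn to the mucosa. A species whose phagocytes hold LPS locally for longer could show more of both, so their agreement is not independent evidence of a leak. Matching diet and validating antibodies does not equalise those baselines. Your green monkeys could therefore have an intact barrier, leaving the supplement nothing to repair.

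I would run the stains, but withhold the ranking and choice of species until two additions are complete. Stain the same blocks for claudin-3 and measure the damaged fraction of epithelial length, and look for spread beyond the gut by measuring plasma LPS. Continuous epithelium without raised plasma LPS would point to local containment, and would give no grounds for calling the green monkeys leakier.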